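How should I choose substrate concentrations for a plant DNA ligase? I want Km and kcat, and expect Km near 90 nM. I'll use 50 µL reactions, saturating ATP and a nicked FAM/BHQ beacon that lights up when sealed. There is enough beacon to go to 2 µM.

Best answer: Raising your substrate also raises your reporter, and some materials become less effective when concentrated, sometimes through self-association. Certain flavonols, for example, halt bacterial growth at intermediate doses but fail at high ones, possibly by aggregating. If your beacon's response also drops, you would underestimate both constants or see inhibition that isn't there.

Let the readout set your upper limit. One TAMRA/DABCYL beacon gives delayed signals above around 300 nM without evident enzyme inhibition. The reason is unconfirmed, and yours needs its own check. Run eight concentrations across 10–225 nM in triplicate, although this falls short of saturation. Add 300, 600 and 1,200 nM, and fit safely below any lag. If rates turn down, measure quencher-free product on a gel before fitting a Ki.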